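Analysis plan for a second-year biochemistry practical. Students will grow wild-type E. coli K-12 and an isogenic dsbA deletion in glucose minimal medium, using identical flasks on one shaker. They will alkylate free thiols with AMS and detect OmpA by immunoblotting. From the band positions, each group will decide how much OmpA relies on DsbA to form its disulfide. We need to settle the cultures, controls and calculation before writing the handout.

The class needs four cultures. In aerated cells, OmpA stays substantially oxidized without DsbA, and much of that oxidation depends on the oxygen supply during growth. Even perfectly matched flasks would understate its dependence, and students could dismiss a real substrate.

1. Grow each strain in a shaken flask and also in a completely full, tightly closed 15 mL screw-cap tube. This addition matters most, since limiting oxygen leaves OmpA far less oxidized in the mutant than in the wild type. Keep the medium and temperature the same, and harvest at a comparable growth phase.

2. Open each tube only at harvest. For all four cultures, transfer nine volumes directly into one volume of ice-cold 100% (w/v) trichloroacetic acid, giving a final 10%. Students can then work in air.

3. Pellet the precipitates, wash with cold acetone, and dissolve them in the same buffered SDS solution containing AMS. Incubate all samples alike.

4. Prepare a reduced standard by treating spare protein with DTT, removing the DTT by precipitation, and then adding AMS.

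5. Boil the samples, run a nonreducing gel, and blot for OmpA. Reduced OmpA takes up AMS and migrates more slowly.

6. Calculate the oxidized fraction in each lane as the oxidized band divided by the sum of both bands. Subtract mutant from wild type for the flasks, and separately for the tubes. A larger difference in the tubes shows the dependence that aeration conceals.

Our teaching strain and harvest time may not give the same contrast as other setups, so the demonstrator will first run both strains in duplicate under both conditions. If the tubes widen the gap while wild-type OmpA stays oxidized, the handout will assign all four cultures to every group.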